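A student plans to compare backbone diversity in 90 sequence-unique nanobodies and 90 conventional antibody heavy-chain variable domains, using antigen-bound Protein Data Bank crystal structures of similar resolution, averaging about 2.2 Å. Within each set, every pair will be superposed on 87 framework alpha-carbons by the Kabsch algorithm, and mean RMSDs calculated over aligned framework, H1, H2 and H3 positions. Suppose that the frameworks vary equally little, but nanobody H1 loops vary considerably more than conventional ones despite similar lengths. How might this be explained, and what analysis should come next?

Let's start with what the superposition needs, which is a shared, fairly rigid core. Nanobodies keep the heavy-chain variable fold, and the equally small framework RMSDs confirm that the fit works for both sets. Coordinate errors at 2.2 Å are roughly a few tenths of an ångström, and similar in both, so they shouldn't create a large H1 difference.

Could antigens be pushing the loops into unusual shapes? Both sets are bound, so we would need much greater induced fit specifically in nanobody H1. Binding usually shifts H1 backbones modestly, often by less than roughly an ångström, so this is unlikely to dominate. We are simply describing diversity among bound structures, without claiming that individual loops are more flexible.

Now why would similar lengths give different diversity? Conventional mouse and human H1 loops mostly adopt a few canonical shapes, held by conserved anchors such as Gly26 and hydrophobic residues at Kabat positions 27 and 29. Nanobodies often substitute these anchors, and their H1 can also pack against, or form a disulfide with, a long H3. Length therefore predicts shape much less well.

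We should read this as a real, broader repertoire of nanobody H1 conformations, most likely encoded in sequence. Next we should superpose length-matched H1 loops on themselves, separating changes in shape from tilting on the framework. We can then cluster them by backbone dihedrals, allowing for noncanonical classes, and test whether the clusters track anchor substitutions, H3 contacts and extra disulfides.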